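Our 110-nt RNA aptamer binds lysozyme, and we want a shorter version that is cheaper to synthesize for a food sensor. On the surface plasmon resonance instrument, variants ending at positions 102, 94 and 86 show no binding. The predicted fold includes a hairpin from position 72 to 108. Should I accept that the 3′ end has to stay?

Test variants ending at 71, 66 and 61 first. Each current variant contains a broken hairpin whose stranded bases could pair with the binding region, so all three might fail even if the hairpin is unnecessary. Removing it entirely may restore binding, though only the measurement will tell.

Run these beside the full aptamer and a nonbinding control. Take the shortest reproducible binder as your endpoint, regardless of failures at greater lengths. Stop shortening when deeper cuts, including removal of the next complete domain, remain inactive. If none binds, keep the 3′ end.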